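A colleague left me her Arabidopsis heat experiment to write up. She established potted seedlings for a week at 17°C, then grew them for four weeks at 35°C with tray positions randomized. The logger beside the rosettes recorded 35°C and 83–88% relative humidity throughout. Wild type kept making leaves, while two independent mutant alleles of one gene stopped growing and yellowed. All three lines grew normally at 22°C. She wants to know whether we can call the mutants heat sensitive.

The natural first move is to compare each line with its own cool control and attribute the mutants' extra loss of growth to heat sensitivity. Is there anything here to prevent that?

Such a reading can mislead when potted Arabidopsis spends weeks above about 32°C at an ordinary humidity near 60%. Plants can then fail at temperatures they would tolerate at 80% or higher, probably because water loss outruns uptake. Her logger, however, sat beside the leaves and never fell below 83%. The air was humid enough for the whole exposure, and the wild type's continued growth agrees with that. The straightforward reading stands, and no humidity rerun is needed.

I will fit log rosette weight against genotype, temperature and their interaction, using pots as the units for comparing genotypes. If the interaction supports the visible difference for both alleles, I will describe the mutants as heat sensitive during vegetative growth at 35°C. The recorded humidity goes in the methods with the other growth conditions.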